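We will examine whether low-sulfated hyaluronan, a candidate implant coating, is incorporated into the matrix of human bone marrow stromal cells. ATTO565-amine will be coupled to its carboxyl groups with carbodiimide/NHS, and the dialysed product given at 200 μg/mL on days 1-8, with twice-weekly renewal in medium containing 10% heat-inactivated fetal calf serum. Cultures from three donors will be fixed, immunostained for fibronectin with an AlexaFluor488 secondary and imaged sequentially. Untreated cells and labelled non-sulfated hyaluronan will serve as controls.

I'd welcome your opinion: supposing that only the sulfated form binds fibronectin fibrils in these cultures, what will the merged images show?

Let's imagine that the controls look fine but our red signal misleads us. The step they can't see is what happens to the conjugate during culture: could we be following free dye or fragments?

The dye is attached through an amide bond, which is stable for days in medium, and dialysis removes most uncoupled dye. Any released dye would wash out or collect in cells, with little reason to trace fibronectin, and it would arise from the non-sulfated conjugate too. Some chain cleavage is plausible, particularly in lysosomes, but sulfation tends to slow hyaluronidases, and we replenish the polymer twice weekly. To erase the pattern, degradation would have to destroy most of the extracellular supply between feeds, which is unlikely. Fragments that still bound would still be sulfated hyaluronan in the matrix, although we couldn't claim that the chains were full length.

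So we should see red sulfated hyaluronan following the green fibronectin fibrils, giving a yellow to orange network in the merge, with the shade depending on relative intensity. With non-sulfated hyaluronan, the fibrils should stay green, and untreated cells should show green fibrils alone. Both labelled preparations may also give separate red intracellular dots from endocytosis.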